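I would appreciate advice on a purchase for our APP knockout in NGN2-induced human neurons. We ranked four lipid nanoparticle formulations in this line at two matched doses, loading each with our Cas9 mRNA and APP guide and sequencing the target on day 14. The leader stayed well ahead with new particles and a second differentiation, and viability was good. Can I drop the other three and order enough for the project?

A hasty choice can discard the best editor when the ranking comes from GFP brightness, since particles that deliver a short reporter well may do worse with Cas9 mRNA and guide. Your ranking, however, comes from sequencing after delivery of your actual editing cargo to your own neurons, so that concern does not apply. The lead also held in an independent repeat with healthy cells. Drop the other three, place the order, and run the knockout with the RNA ratio, dose and timing you have already validated.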